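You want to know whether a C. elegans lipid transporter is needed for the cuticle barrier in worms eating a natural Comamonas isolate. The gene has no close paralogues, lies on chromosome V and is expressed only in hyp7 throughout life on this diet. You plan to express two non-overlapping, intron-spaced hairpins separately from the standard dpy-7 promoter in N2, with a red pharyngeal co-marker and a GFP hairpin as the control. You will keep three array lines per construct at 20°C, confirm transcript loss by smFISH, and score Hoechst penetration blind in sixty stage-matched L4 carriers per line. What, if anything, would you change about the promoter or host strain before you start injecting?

The injected DNA will first form arrays that can be lost at cell division, so a red pharynx does not guarantee that every epidermal precursor inherited one. However, hyp7 is a syncytium assembled from many cells, and RNA from the nuclei that carry the array can act throughout their shared cytoplasm. Three lines per construct should also expose an unusually weak array.

Next the hairpin has to be transcribed. The dpy-7 promoter runs in the epidermis from embryogenesis through the larval stages, pulsing with cuticle synthesis and fading in adults. That decline would matter for older animals, but you are scoring L4s, whose cuticle is built while the promoter is active. Silencing should persist between pulses, and the early start limits the protein that could accumulate beforehand. Comamonas may shift developmental timing, which your stage matching handles.

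Once made, the double-stranded RNA can spread to other tissues in N2, and the promoter also works in epidermal cells beyond hyp7. But your transcript is only in hyp7 on this diet, so the travelling RNA has no intended target elsewhere. A host with tissue-restricted RNAi would add a mutant background without sharpening the conclusion. The small RNAs could hit unrelated messages, but without close paralogues, agreement between two non-overlapping hairpins would make that unlikely.

Finally, the dye has to cross the cuticle. Many promoter copies, or hairpin expression itself, might disturb collagen production, but the GFP hairpin lines carry the same burden and eat the same bacteria. Your smFISH will show whether the message actually fell, and blind scoring protects the comparison. Residual protein would still make a negative result less decisive than a positive one.

I would keep both the dpy-7 promoter and N2 and start injecting. My one precaution is to do the stage matching at mid-L4 by vulval shape, so that animals near a moult do not masquerade as barrier defects. I am confident that the promoter and host suit this question, although the depth of knockdown remains to be measured.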